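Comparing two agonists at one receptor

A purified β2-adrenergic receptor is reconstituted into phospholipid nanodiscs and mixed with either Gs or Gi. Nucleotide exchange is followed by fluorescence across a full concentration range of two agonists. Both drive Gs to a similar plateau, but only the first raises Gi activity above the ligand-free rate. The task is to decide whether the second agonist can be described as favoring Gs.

A missing G protein response needs special care when the receptor is in detergent, because a micelle can suppress one coupling under one ligand condition while sparing the rest. Such a result must be repeated in lipid. This receptor is in nanodiscs, so it already has a bilayer, and the usual analysis applies. Fit the concentration-response curves and compare the agonists at each G protein, using the first as the reference. Report that the second favors Gs in these nanodiscs, with any Gi activation below the detection limit.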